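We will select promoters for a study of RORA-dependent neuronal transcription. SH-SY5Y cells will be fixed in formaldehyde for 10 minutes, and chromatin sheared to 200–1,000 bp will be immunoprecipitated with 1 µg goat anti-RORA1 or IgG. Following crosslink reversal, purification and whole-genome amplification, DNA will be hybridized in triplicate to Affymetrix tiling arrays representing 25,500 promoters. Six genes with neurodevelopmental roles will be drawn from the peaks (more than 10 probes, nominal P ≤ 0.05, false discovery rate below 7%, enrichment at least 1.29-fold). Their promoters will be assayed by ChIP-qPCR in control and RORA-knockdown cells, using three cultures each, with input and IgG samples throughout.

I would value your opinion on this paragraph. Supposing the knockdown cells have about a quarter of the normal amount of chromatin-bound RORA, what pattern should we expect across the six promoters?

A promoter can lose RORA signal only if it was bound originally, so the first concern is false array hits. Whole-genome amplification is uneven, and 1.29-fold is a modest threshold. However, the IgG material undergoes the same amplification, and peaks must span more than ten probes. A false discovery rate below 7% implies roughly 0.4 false hits among six, and it would have to be many times higher to overturn the overall pattern. The qPCR also tests fresh immunoprecipitates independently of the arrays.

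The second concern is background, which does not fall with knockdown. If specific recovery tracks bound RORA, a promoter enriched fivefold over IgG should drop to about twofold, and one enriched twofold to about 1.25-fold. This compresses the apparent change without altering its direction.

The expected pattern is therefore enrichment over IgG in control cells and reduced enrichment after knockdown at most, probably all six, promoters. After subtraction of IgG, percent input should average roughly a quarter of control, with high-affinity sites retaining more and weak sites approaching background. One unconvincing promoter would be unsurprising, and the plan is sound as written.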